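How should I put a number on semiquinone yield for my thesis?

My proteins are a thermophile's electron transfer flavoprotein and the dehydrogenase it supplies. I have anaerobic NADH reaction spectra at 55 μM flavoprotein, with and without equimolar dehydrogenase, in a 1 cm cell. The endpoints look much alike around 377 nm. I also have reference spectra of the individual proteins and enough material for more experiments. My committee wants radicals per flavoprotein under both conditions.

Count the radicals by calibrated electron paramagnetic resonance (EPR), both with and without dehydrogenase. A partner can boost semiquinone formation while reducing its absorbance, so similar optical endpoints can conceal different yields. Fitting your individual references accounts for NADH and hydroquinone but misses that change.

1. Make a semiquinone stock by adding dithionite anaerobically in small portions, stopping when the 377 nm peak is greatest.

2. Mix some with dehydrogenase at your working concentrations, with no additional reductant. Compare the result with the dilution-corrected sum of the two separate spectra, and follow the change by stopped flow. A rapid fall without dehydrogenase reduction suggests binding, but verify by EPR that the radical remains. The amount hidden is ΔA/(Δε × path length), or about 8 μM for a 0.05 loss in your cell if the semiquinone-minus-oxidized Δε is 6 mM⁻¹ cm⁻¹.

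3. Freeze semiquinone standards covering your expected range, such as 5–120 μM. Record them under identical, nonsaturating conditions and plot double integral against concentration. This assumes one radical per protein, so incomplete conversion calls for an independent spin standard.

4. Freeze matched endpoints from both reactions and measure them the same way. Include resting protein to reveal any existing signal. Anionic semiquinone is about 13–15 G wide, so exclude much narrower signals. Divide the product concentrations by 55 μM to get your committee's numbers.

5. Check against the hydroquinone–NAD⁺ charge-transfer band near 650 nm. If all the protein initially forms that complex and each decay produces two semiquinones, expect radical = 2 × fractional decay × protein concentration. Other electron acceptors alter this relationship.

The precedent is a single protein pair, so your effects could differ in size or direction. Flavin shielding is only a proposed cause, and endpoint counts provide no rates. Should mixed and summed spectra match for all relevant redox states, you can fit your spectra as usual.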